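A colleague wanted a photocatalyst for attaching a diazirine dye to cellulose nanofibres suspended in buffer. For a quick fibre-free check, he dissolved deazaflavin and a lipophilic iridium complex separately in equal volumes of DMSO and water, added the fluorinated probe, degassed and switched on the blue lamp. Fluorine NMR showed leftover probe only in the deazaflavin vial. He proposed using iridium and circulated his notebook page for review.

The page does not yet justify dropping deazaflavin. Half of its solvent was DMSO, which it photo-oxidises to dimethyl sulfone at the cost of faster decomposition. The leftover probe may simply mean that the catalyst gave out early, in a medium the fibres will never encounter.

He should repeat that sample in phosphate-buffered saline at pH 7.4. Diluting DMSO stocks of 10 mM probe and 1 mM catalyst a hundredfold into the same vial leaves only 2% DMSO. After a 10-minute argon purge, he should measure probe loss at 1, 2, 5 and 15 minutes of 450 nm light, using an internal standard and an unlit control. The iridium needs the same time course in its original solvent and, ideally, in buffer. A water-soluble iridium analogue would permit a fair contest in buffer alone.

The old deazaflavin sample is also worth examining. Weaker catalyst absorption than in a fresh mixture, with a ¹H signal near 3.1 ppm, would support this explanation. The penalty is too poorly characterised to correct his numbers by calculation. His final choice should rest on labelling the fibres in aerated buffer.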